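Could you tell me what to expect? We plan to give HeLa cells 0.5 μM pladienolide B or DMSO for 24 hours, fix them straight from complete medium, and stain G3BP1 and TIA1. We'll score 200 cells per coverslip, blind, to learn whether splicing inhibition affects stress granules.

You would be judging a response that nothing has called upon. When a system is idle, losing an ability changes little that you can see. In mouse colon nerves, for instance, blocking the peptide substance P seems useless during brief inflation but reduces firing during long, strong inflation, probably because only that releases enough peptide.

Your DMSO cells will have almost no granules to lose, so expect a misleading absence of suppression.

Splicing inhibition actually suppresses stress granules. Split both groups, giving half 0.25 mM arsenite for the final 30 minutes. Nearly all challenged controls should form granules, and very few pretreated cells. Also co-stain eIF3b, eIF4B and RPS6 before naming any drug-induced puncta. Those caused by madrasin contain G3BP1 and TIA1, yet lack these three and resist cycloheximide and ISRIB.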